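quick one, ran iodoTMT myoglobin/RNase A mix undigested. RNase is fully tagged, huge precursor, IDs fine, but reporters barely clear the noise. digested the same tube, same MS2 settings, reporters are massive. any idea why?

Most likely the collision energy that suits your peptides is too low to release reporters from the intact protein. Tagged RNase A is about 16 kDa, with many backbone bonds competing to break, so you get large fragments that identify it nicely but still carry their tags. Your digest shows that the label itself is fine.

Infuse or reinject the intact sample, isolate one strong charge state and try HCD at normalized energies of 30, 40, 50, 60, 70, 80 and 90, holding everything else constant. If the reporters climb as the sequence ions disappear, that's your answer. Try a couple of charge states, since their optima can differ. Then acquire two scans per precursor, one at your current energy for identification and one at the best reporter energy, probably near 80, for quantification. Stepped HCD at 30/40/50 often leaves channels missing, so if your software needs both in one spectrum, merge the paired scans afterward.

If energy only helps a little, look at ion numbers. Orbitrap signal and AGC both count charges, so a huge, highly charged precursor contains fewer molecules than it seems to, and its signal gets divided among hundreds of fragments. Check the injection times. If they hit the limit, allow 250 to 500 ms, and if they finish early, raise the target to between 5e5 and 1e6. Averaging three or four microscans also helps.

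The other candidate is poor low mass transmission, because an automatic scan range can stretch much higher for an intact precursor. Test a dedicated scan from about m/z 100 to 500, and keep that for quantification if the reporters recover.

Should they stay weak, MS3 on abundant tagged fragments is worth trying on a Tribrid. Otherwise, quantify from the digest, accepting that you lose the distinction between proteoforms.

Don't use the myoglobin to judge any of this, because the usual horse protein has no cysteine. It does make a handy negative control, since any tag on it indicates off-target labeling.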